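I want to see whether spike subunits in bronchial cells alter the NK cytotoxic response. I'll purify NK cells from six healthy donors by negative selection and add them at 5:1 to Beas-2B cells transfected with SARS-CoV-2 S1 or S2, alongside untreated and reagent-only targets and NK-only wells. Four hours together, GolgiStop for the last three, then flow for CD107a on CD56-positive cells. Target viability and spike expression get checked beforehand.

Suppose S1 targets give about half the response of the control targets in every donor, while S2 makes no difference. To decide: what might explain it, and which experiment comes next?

A halving of CD107a in every donor suggests that S1-expressing targets either send a stronger inhibitory signal or provide less activation. One candidate is increased surface HLA-E, perhaps stabilised by an S1-derived peptide, engaging CD94/NKG2A. Others are increased classical HLA class I, loss of activating ligands such as MICA/B and ULBPs, or an effect of secreted S1 on the NK cells.

CD107a reports granule release, so it could misrepresent killing. For that to reverse the interpretation, S1 targets would have to be substantially easier to kill per degranulation event, or be killed mainly through death receptors. Over four hours, killing by purified NK cells is largely granule-mediated, so the two measures should move in the same direction. The reduced NK response stands, although it need not mean exactly half as much death.

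Transfection itself is another possible cause, since reagent-only cells lack the introduced material, and nucleic acid sensing can raise HLA through interferon. However, S2 targets undergo the same procedure without any effect. Given comparable delivery, expression and viability, a general transfection artefact is unlikely to explain a twofold difference confined to S1.

The likeliest reading is that S1 makes the bronchial cells less stimulatory to NK cells, with HLA-E and NKG2A the first hypothesis to test. The next experiment is to stain targets for HLA-E, classical class I and activating ligands, then repeat the coculture with NKG2A blockade or an isotype control across all target groups, including an empty-vector group if plasmids are used. Blockade can raise the response to any target, so the informative result is closure of the gap between S1 and controls. A parallel target-death assay without GolgiStop would show the effect on killing. If HLA-E is unchanged and the gap persists, the ligand profile and transfer of S1-conditioned medium should guide the next step.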